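Whatever travels with a sample can interfere with its detection. I have read two examples today. Enzymes used to reveal a diatom's secreted mannan, a sugar polymer, can find nothing in concentrated medium until the mannan is purified. Other sulfated polymers possibly inhibit them, though the culprit is unidentified.

In a competitive antibody test for vaccines, the preservative thimerosal depresses the signal and changes the calibration curve's slope, perhaps by harming the test's proteins. Low signal is read as plentiful antigen, so the vaccine could look too potent. In neither example would a clean standard reveal anything wrong.

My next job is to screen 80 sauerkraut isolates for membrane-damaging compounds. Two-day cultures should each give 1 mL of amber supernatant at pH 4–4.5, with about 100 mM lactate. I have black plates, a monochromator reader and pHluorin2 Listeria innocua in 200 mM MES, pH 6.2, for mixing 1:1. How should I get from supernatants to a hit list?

My compounds will arrive with company too. Acid and lactate correspond to the stray polymers and preservative, and the sensor to the enzymes and antibody. The resemblance is only a pattern, since nobody knows why such supernatant can dim pHluorin2 and wipe out both peaks despite the buffer. The 400/480 ratio could then lose real producers or invent them.

A matched reference helps with the vaccine, but cannot rescue a ratio that has stopped reporting. As with mannan, I must treat the sample first. I will neutralize to pH 6.2 with NaOH, incubate with cells for 30 minutes, and read 520 nm emission after excitation at 400, 440 and 480 nm. I will score only wells whose middle reading falls below the mean of the outer two, and retest the others after checking their pH.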